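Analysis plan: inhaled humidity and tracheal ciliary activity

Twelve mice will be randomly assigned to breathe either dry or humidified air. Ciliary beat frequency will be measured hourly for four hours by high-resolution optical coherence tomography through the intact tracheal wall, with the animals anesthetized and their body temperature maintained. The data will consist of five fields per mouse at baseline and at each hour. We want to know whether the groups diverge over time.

The trachea remains in the living animal, with its blood supply intact, throughout these recordings. That determines how a trend over several hours should be read.

When a trachea is excised, its cells depend on the bath. Beating then fails in plain saline, slows if potassium is supplied without glucose, and drifts upward once both are present. A time course in such tissue partly reflects the holding solution. Here the circulation supplies potassium and glucose, and there is no holding solution to reformulate or validate.

We will therefore use the standard repeated-measures analysis. The five fields will be averaged to give one value per mouse at each time. A linear mixed model will include group, time and their interaction as fixed effects, with a random intercept for mouse. The interaction will be the primary test, and we will report group differences in change from baseline with 95% confidence intervals. Both groups will receive the same anesthetic schedule. A divergence will be interpreted as an effect of inspired humidity under anesthesia.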